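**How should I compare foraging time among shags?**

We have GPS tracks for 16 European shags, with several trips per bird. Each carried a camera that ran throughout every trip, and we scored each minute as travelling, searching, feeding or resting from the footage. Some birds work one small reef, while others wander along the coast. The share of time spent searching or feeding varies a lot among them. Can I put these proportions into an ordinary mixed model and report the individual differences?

Yes, you can. The contrast between reef birds and wanderers would be a concern if you had inferred behaviour from step lengths and turns with a pooled two-state hidden Markov model. That can count wide-ranging search as transit, unevenly among birds, and you would want to compare it with a model allowing focused and broad search.

Your labels come from footage of whole trips. A minute of searching is scored as searching whatever the shape of the track, so that source of error is absent.

For each trip, divide the minutes spent searching or feeding by the total minutes. Fit a mixed model with a random intercept for bird and any relevant fixed effects, such as brood age. A beta response is suitable if no proportion is exactly zero or one. Avoid treating minutes as independent trials, because behaviour comes in bouts. Check the residuals, then report the among-bird variance and each bird's estimate with its interval. Use the GPS positions to show where the scored behaviour took place.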